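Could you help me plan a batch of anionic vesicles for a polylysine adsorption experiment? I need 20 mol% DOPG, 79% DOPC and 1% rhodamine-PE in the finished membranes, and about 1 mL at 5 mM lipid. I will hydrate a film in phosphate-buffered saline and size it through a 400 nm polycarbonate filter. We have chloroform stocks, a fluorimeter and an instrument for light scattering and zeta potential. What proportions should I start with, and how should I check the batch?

Start with exactly the ratio you want, 79:20:1 DOPC/DOPG/rhodamine-PE. A compensated recipe is needed when small vesicles are fused inside fluorinated-oil droplets and then released, because DOPC and the dye come through only about a third as well as DOPG. Your vesicles are sized through a filter in buffer. Hydration and extrusion cause no detectable shift in this mixture, so reducing the DOPG would just leave you below target.

1. Combine 3.95 µmol DOPC, 1.00 µmol DOPG and 0.05 µmol rhodamine-PE in a glass vial. Work in a fume hood and protect the dye from light.
2. Evaporate the chloroform under nitrogen, then keep the film under vacuum for at least two hours.
3. Add 1 mL of your buffer, leave it for 30 to 60 minutes, and vortex until the film is fully suspended. Room temperature is sufficient for these lipids.
4. Save a small, well-mixed aliquot as your 5 mM reference.
5. Pass the rest through the filter 21 times, collecting from the syringe opposite the one you loaded.
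6. Measure the size by light scattering and report that value, since it need not match the pore diameter. At this pore size some vesicles will have internal bilayers, so do not assume that half of all lipid faces outward.
7. Dissolve samples of the product and reference in the same detergent. Read the product's concentration from a rhodamine dilution curve made with the reference. This is valid because handling losses leave the dye-to-lipid ratio intact.
8. Record the zeta potential before adding polylysine, always in the same buffer, as a check on consistency between batches.
9. Refrigerate the vesicles in the dark and use them within a few days.

You can then analyze adsorption using 20 mol% DOPG and the concentration from step 7.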